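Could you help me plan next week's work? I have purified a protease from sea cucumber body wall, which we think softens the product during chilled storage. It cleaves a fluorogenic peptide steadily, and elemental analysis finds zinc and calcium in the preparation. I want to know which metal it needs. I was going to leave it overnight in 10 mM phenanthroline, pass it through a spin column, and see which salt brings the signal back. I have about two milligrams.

Spend a little protein first on finding a chelator whose effect you can undo. Many zinc proteases recover from phenanthroline, but the collagenase T peptidase domain stays impaired even with zinc and calcium together, although that pair rescues it after EDTA. Reports differ among labs, and your enzyme needs its own check.

Hold three aliquots overnight at 4 °C, with 10 mM EDTA, 10 mM phenanthroline or no chelator, matching any solvent. Desalt them and divide each among no metal, zinc, calcium and both. Try 10 µM ZnCl₂ and 10 mM CaCl₂ for 30 minutes, retitrating zinc for your buffer. Measure triplicate rates with the same additions present, then repeat independently.

Divide every rate by that of the unchelated aliquot given both metals, since purification alone can remove metal. Continue with whichever chelator permits better recovery.

Don't require the depleted sample to be inactive. A few-fold rise above a substantial baseline is useful evidence. With your original plan, a failed rescue could have led you to dismiss a metal the enzyme really needs.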